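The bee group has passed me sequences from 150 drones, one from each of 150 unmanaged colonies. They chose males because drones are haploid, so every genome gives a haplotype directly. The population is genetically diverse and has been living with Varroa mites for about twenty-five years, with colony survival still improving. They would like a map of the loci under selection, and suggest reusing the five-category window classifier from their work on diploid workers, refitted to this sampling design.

I will expand the training set to include sweeps that have not finished, along with their flanks. Twenty-five years is few bee generations, and the existing categories assume fixation. With those categories alone, a hard sweep caught midway generally comes out as linked, and only occasionally as soft, even if I center the window on the causal site. Presumably its single common haplotype on a varied background mimics the edge of a fixed sweep. Perfect phase does nothing to remove that resemblance.

First, and most important, I add partial hard, partial soft, partial-hard-linked and partial-soft-linked to the original five. About 2,000 haploid sample sets per class, simulated under the bees' inferred history, will do to begin.

Second, I split each region into 11 subwindows, with the selected site in the central one for sweeps and in a random side one for linked classes.

Third, I stop partial sweeps at frequencies drawn uniformly from 0.20 to 0.99, and start soft sweeps no higher than 0.20.

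Fourth, I copy the drones' missing-site masks and estimated mispolarization rate onto the simulated data.

Fifth, I combine diversity, frequency-spectrum and linkage measures with iHS and SAFE summaries, which these haplotypes allow.

Sixth, I normalize each measure across subwindows, stack related ones together, and train a convolutional network.

The payoff should be a majority of partial hard sweeps found, with the five old categories about as accurate as before. That expectation comes from mosquito simulations, and labs disagree on how well it holds. I will therefore reserve simulations and compare both models' confusion matrices, leaving every type and position distinct.

My report will warn that calls can land a window off, that partial soft sweeps will often be missed, and that introgression from managed stock or balancing selection, as at the sex-determining locus, may imitate a partial sweep.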